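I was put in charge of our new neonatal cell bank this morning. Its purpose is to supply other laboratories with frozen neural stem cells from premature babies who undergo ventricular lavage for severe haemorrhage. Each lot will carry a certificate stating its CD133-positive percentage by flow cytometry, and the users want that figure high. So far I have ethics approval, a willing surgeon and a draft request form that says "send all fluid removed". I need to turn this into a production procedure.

I should make each lot solely from the bloody CSF that comes out before irrigation starts. My instinct as a banker is to gather litres, but the certificate reports a proportion. At passage 3, I can expect about one cell in four to carry CD133 in a lavage culture, and more like two in three in a first-draw culture. Three passages will not rescue the poorer source, and blending would probably drag down the better one.

So the form changes first. It will say, "Before running any Ringer's solution, draw CSF from the outflow channel into a 50 mL syringe with minimal suction. Cap it and label it as the first draw." Any lavage I keep gets a different lot number.

At the bench, I will spin the syringe's contents straight away at 370 × g for 10 minutes and leave the red cells in. I need DMEM/F12 made up with N2, B27, nonessential amino acids and antibiotics, plus heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL apiece, and LIF at 10 ng/mL. I will plate on poly-L-ornithine/laminin, trying several densities because none is established, and change the medium one to two days later. Subsequent flasks get 12,000 cells/cm², and I will schedule around a four-day doubling time.

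For the certificate, I will test at passage 3 for CD133, absence of CD45, plentiful SOX2, nestin and NKX2.1, and low PAX6. I will not fail a lot merely for CD34. Carrying on to passage 7 is unlikely to raise the CD133 fraction, so anyone wanting purer cells will need a magnetic sort after expansion.

I must not overpromise. The support for this is slim, donors differ, and better purity does not guarantee more vials. I will check matched cultures of both fluids from our earliest babies before fixing a specification.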